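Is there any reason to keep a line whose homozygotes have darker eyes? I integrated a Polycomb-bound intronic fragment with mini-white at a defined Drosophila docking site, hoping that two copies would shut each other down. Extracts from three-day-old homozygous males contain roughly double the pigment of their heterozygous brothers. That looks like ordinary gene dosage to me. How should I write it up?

Measure the reporter without your fragment at that docking site before concluding anything. At some sites, mini-white homozygotes make many times the heterozygous amount of pigment, so doubling can conceal pairing-sensitive silencing.

Assay all four genotypes in males of equal age. Divide your line's heterozygote/homozygote ratio by the control's, carrying through each measurement's uncertainty. Anything clearly above 1 indicates such silencing. A ninefold control rise would give you 4.5, whereas a twofold rise would give 1. Lacking that control, write up the pigment values and call silencing undetermined.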